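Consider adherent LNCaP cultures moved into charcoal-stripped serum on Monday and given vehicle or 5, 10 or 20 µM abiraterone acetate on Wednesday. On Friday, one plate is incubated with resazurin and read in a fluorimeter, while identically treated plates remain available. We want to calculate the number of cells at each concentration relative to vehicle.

Cells generate the signal by reducing resazurin to fluorescent resorufin. Within the linear range and at a fixed incubation time, blank-corrected fluorescence is F = k × N × a, where N is cell number, a is reduction per cell, and k is a constant.

Dividing by the stripped-serum vehicle, marked 0, gives F/F₀ = (N/N₀) × (a/a₀).

Reading fluorescence as cell number thus assumes that a = a₀. Abiraterone acetate and enzalutamide can break that assumption in androgen-deprived monolayers, so expect F to rise with dose although DNA and ATP are flat or slightly lower. Cell-free wells have N = 0 and reveal nothing about a, while untreated standards involve only a₀.

We therefore need N independently. Measure blank-corrected DNA, D, on a matched plate. Then N/N₀ ≈ D/D₀, which is the answer we wanted.

Substitution gives R = (F/F₀)/(D/D₀) ≈ a/a₀, so fluorescence overestimates cell number by 100 × (R − 1) percent. An R reproducibly above one indicates greater reducing activity per unit DNA. Since the supporting evidence comes from a single laboratory, determine R for your own drug and culture format.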